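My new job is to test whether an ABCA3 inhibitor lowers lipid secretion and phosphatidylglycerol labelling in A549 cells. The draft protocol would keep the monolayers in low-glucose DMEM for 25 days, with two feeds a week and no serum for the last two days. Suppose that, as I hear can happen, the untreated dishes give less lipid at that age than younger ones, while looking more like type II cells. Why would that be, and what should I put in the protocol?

I should expect exactly that. With this regimen, secretion rises until about day 7 and then falls away, and ABCA3 transcripts peak along with it. Phosphatidylglycerol synthesis is scarcely detectable by day 25. The cultures are also unwell: at least a third of the cells are dead or dying by day 15, and basal respiration is down to roughly a third by day 25.

Could it just be my denominator, with old cells carrying more protein? No, because secretion falls per cell as well.

The cause is still an open question. Crowding might do it. So might starvation, given the low glucose, the gaps between feeds and the serum withdrawal. Neither is proven, so I can't assume that richer feeding would rescue the draft. As for the mature appearance, proliferation markers do fall, sterol esters do accumulate, and surfactant protein A does come back. The last two could be responses to stress, but I can only offer that as a possibility.

I don't need the mechanism to choose a date. An inhibitor should be tested while there is plenty of activity to inhibit.

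1. I'll put 200,000 cells into each 90 mm dish in low-glucose DMEM with 10% serum, and feed on day 3.
2. On day 5, I'll replace this with serum-free medium carrying 0.5 µCi/mL carbon-14 acetate, plus inhibitor or solvent.
3. Two days later, I'll count lipid extracted from the medium and phosphatidylglycerol separated from the cell extract, and relate both to cell protein.
4. I'll stain nonradioactive wells from both groups with annexin V and propidium iodide. If the compound kills cells, their membrane lipids could hide a real drop in secretion.

Day 7 catches the secretion peak and lies within the day 4 to 7 window for phosphatidylglycerol. I'm replacing day 25 with day 7 in the protocol.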